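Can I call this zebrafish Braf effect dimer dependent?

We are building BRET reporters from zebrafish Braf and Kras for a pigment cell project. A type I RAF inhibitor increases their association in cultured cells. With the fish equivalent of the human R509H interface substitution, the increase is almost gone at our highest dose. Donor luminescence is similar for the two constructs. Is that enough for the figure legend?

Best answer: A legend saying "dimer dependent" could credit dimers for what is really a shortage of bound drug. In human BRAF, R509H costs type I inhibitors roughly four- to sevenfold in binding. That estimate rests on a few compounds and an engineered domain, so measure your fish protein instead of borrowing it as a correction.

Run TR-FRET tracer competition on purified normal and mutant kinase domains, with protein concentrations far below the IC50. Obtain a separate tracer Kd for each, then use Ki = IC50 / (1 + [tracer]/tracer Kd). If the mutant's Ki is fivefold higher, extend your cellular titration at least that far, solubility permitting. Your missing curve may simply lie further right.

Over those doses, also follow Braf dimerization by BRET. Compare unnormalized signals, and set the fold changes in both cellular EC50 values beside the fold change in Ki.

Your legend is justified if affinity holds and dimers vanish. If affinity drops, write that the mutation reduces the response and that the cause is undetermined.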